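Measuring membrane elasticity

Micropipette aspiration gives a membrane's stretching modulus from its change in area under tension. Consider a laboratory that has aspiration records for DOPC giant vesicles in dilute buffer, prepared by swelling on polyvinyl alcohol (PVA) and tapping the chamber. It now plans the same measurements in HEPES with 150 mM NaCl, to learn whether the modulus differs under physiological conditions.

The decisive detail is the salt present during swelling. At this concentration, vesicles develop as closely packed hemispheres joined to the film, and the tap that formerly freed spheres now sheds clusters. Aspiration analysis assumes a lone vesicle of simple geometry, so adhering neighbors compromise both area and tension. Sonication is no remedy, because it produces smaller vesicles with internal tubules, which can supply hidden membrane area.

The preparation should combine sparse lipid with release by gentle flow. Deposit about 1.3 µg/cm² evenly, equivalent to 2.6 µl of a 1 mg/ml solution on 2 cm². After at least two hours under vacuum, hydrate for about an hour in 1 ml of buffer. Pipette 200 µl softly back and forth just above the film, without knocking the chamber. Use a cut tip for transfer onto casein-treated glass.

This loading is a starting value supported only by qualitative observations of DOPC. Inspect each harvest, deposit less if vesicles touch, and aspirate only solitary ones without visible defects.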